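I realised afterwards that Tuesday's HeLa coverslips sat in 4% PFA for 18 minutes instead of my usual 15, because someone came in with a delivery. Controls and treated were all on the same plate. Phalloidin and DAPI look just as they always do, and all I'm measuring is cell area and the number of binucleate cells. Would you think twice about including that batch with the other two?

No, I'd include it. Fifteen and 18 minutes are both well within the normal range for 4% PFA, and three extra minutes won't meaningfully change cell area or the number of nuclei in a cell. Your controls and treated cells also had the same fixation, and the staining looks as it should.

Note the actual time in your lab book and analyse the batch with the same settings as the other two, comparing treated with control within each experiment as usual. There's no need for a repeat, and "fixed for 15 to 18 minutes" covers it in the methods.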